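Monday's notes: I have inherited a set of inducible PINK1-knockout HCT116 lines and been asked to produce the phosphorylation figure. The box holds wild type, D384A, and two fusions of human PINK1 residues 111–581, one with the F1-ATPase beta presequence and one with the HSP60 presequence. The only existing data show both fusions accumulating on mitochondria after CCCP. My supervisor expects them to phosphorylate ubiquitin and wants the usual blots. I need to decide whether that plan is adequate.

I should run the usual blots and expect both fusions to activate on depolarization. I would doubt that prediction if they had direct outer membrane anchors. Those can give lots of protein without detectable phospho-ubiquitin or phospho-Parkin, even in CCCP, whatever the Parkin recruitment reports suggest. The likely reason is that they miss the TOM complex.

First, I note the targeting. Mine carry F1-ATPase beta and HSP60 presequences, both of which lead through TOM and support activation. The anchoring problem is absent.

Second, I note where the fragment begins. Both start at Ile111 and run to the end, so the predicted helix at 111–135 is there to pack against the C-terminal extension. Nothing needs recloning.

Third, I will induce all four lines to comparable levels and give each either vehicle or 10 µM CCCP, starting with three hours. Wild type sets the reference and D384A sets the background. Cleaved OPA1 will tell me that the mitochondria depolarized, while cleaved PINK1 in the vehicle lanes will be my evidence of import.

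Fourth, I will probe separately for mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin. For each, I will calculate the band divided by its mitochondrial loading control, then divide by the same ratio for depolarized wild type.

I expect all three to rise with CCCP in both fusions. Normal accumulation and phospho-Ser228 without phospho-ubiquitin would instead point to substrate recognition. Poor accumulation with neither phosphorylation would point to catalysis or the helix interface. Only then would I need blue native PAGE, where interface defects deplete the roughly 700 kDa PINK1–TOM complex more than D384A does. Nothing about these constructs suggests either outcome.

Other labs have had mixed results with retargeted PINK1, so the blots will also serve as my check that the prediction holds in these cells. I will thaw the lines today.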